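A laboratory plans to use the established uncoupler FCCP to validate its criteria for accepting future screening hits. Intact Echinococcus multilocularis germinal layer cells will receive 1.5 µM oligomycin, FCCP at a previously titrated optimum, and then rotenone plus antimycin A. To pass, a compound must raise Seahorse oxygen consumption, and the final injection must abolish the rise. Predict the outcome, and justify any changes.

Model answer. Too much FCCP can depress respiration, but the prior titration guards against that.

The rule identifies a process by its sensitivity to blockers. Such a test is informative only where the blockers are effective, since otherwise every true positive fails it. Here FCCP should raise consumption, but the rise will probably survive the final injection. The laboratory would reject its own reference compound, and might wrongly attribute the oxygen use to something outside mitochondria.

This prediction comes from observation by one group, and has no established mechanism. Intact germinal layer cells can be insensitive to rotenone plus antimycin A although FCCP both stimulates respiration and depolarizes their mitochondria. Resistant consumption is therefore not necessarily non-mitochondrial.

The laboratory should verify the insensitivity against vehicle, using inhibitor stocks that work on mammalian cells. If it holds, they should remove the abolition requirement and subtract no residual rate. A compound should pass when its increase, divided by the well's rate just before injection, exceeds that with matched DMSO, and when TMRE staining independently shows reduced membrane potential.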